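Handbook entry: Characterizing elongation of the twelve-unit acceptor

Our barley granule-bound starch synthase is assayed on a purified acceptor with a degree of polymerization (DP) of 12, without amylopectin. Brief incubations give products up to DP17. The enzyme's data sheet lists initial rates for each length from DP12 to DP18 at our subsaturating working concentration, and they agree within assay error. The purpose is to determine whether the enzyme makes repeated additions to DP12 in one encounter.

A single acceptor is a poor probe when its products behave differently from it. That happens with this enzyme at DP7, just below a roughly threefold rise in activity. Here the acceptor is well past that boundary, and rates are level across every length formed. The usual single-acceptor Poisson analysis is appropriate.

1. Incubate DP12 at the working concentration with excess ADP-glucose, and include a blank without enzyme. The blank reveals longer contaminants that might otherwise be counted as products.

2. Quench several aliquots between about 2% and 15% acceptor conversion. Second encounters are uncommon this early, which makes repeated additions within one encounter easier to see.

3. Confirm that donor remains and that peaks below DP12 are not growing. After donor depletion, accumulated ADP can drive the reverse reaction and redistribute lengths.

4. Separate the chains, correct for contaminants, and convert peak areas to molar amounts. The calculation counts molecules, and detector response can vary with length.

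5. Calculate x, the fraction of acceptor extended, and m = −ln(1 − x). The distributive expectation for the fraction of chains with j additions is exp(−m)m^j/j!. This applies because all the chains present react equally fast.

6. Compare each profile with its expectation. Agreement is consistent with release after every transfer. A longer tail, while DP12 still exceeds DP13, points toward processivity.

7. Plot the fraction of products with two or more additions against x, and extrapolate to zero. Distributive action gives approximately x/2 and passes through the origin. An intercept clearly above zero supports processivity, because chance second encounters vanish in that limit.

8. Record the intercept and its uncertainty as a result for DP12 without amylopectin. Product profiles provide indirect evidence of retention, and the conclusion applies to the lengths and conditions tested.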